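A test scaled to sensitive subjects can score less sensitive ones as unresponsive.

Touch is measured in rats by pressing with filaments of graded stiffness. The chin of a feeding rat often needs more force to provoke withdrawal than the paw series provides, so a chin with sensation can seem numb.

Embryonic neurons grown on stripes of guidance protein show a similar pattern. A coating that repels one population leaves another evenly scattered, yet the second gathers on stripes made with five times as much.

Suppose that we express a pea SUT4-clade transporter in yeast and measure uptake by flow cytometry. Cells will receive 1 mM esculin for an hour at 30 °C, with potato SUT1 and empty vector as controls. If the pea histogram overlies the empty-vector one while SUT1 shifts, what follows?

Again, one subject has set the test strength for another, which may never reach detection.

| Role | Rat | Neurons | Yeast |
|---|---|---|---|
| Sets the scale | Paw | Repelled cells | SUT1 |
| Possibly insufficient | Paw filaments | Standard coating | 1 mM |
| Risks being missed | Chin | Scattered cells | Pea transporter |

Inactivity does not follow. Functional, low-affinity potato SUT4 can stay at background at 1 mM, probably because it is mostly unoccupied. Findings vary between laboratories, and for pea this is only a suspicion. Check 1, 2, 4 and 8 mM at pH 5, with empty vector at each. A real shift should shrink with 20 mM sucrose. If none appears, try radiolabelled sucrose.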